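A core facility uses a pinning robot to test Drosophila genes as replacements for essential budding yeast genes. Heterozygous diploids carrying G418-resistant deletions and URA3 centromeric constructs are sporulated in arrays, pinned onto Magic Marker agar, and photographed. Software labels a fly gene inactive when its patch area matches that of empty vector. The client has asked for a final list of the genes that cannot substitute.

Every "inactive" label rests solely on growth under bulk haploid selection.

1. Why does that matter?

Such selection can miss perhaps a third of genuine complementation, including partial and even native-gene rescue.

2. What must precede the list?

Dissect every negative with empty-vector and native controls, starting with twenty tetrads grown nonselectively for a week. Evidence is limited and varies between labs, so track how many labels change.

3. What overturns a label?

Recurring spores that resist G418, grow without uracil, and die on 5-FOA establish rescue, even as tiny colonies or third survivors.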